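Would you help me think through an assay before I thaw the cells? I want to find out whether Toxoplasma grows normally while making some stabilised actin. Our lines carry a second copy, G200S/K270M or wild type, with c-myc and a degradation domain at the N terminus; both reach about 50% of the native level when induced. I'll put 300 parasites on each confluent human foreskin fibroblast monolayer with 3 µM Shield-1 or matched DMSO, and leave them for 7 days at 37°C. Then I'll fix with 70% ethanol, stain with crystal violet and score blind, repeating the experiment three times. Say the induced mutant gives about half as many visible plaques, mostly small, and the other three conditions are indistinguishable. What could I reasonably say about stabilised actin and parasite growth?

Seven days allows roughly three or four lytic cycles. If roughly 10–50% of the inoculum forms plaques, each monolayer will carry 30–150, each around a millimetre across or less. These would occupy a small part of a six-well culture, so host cells should not run out. Shield-1 should also be ample: 3 ml contains about 9 nmol, roughly a thousand times or more the likely amount of tagged actin. Any decay would tend to weaken the phenotype.

The tag, extra actin or Shield-1 could impair growth, but would have to halve visible plaques to explain this result. The induced wild-type line has the same tag, drug exposure and expression level and plaques normally, so those effects must be small. Normal plaques from the uninduced mutant likewise argue against an inherently unfit clone.

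Plaque size does compound modest defects. For illustration, 20% fewer successful progeny per cycle leaves about half as many parasites after three cycles. Some foci may then be too small to see, so half the plaque count need not mean that half the parasites died or failed to invade.

The reasonable conclusion is that Toxoplasma does not grow normally when G200S/K270M actin makes up about a third of its total actin. The substitutions impair growth through repeated lytic cycles, consistent with a need for unstable filaments, although some propagation continues. Plaques cannot distinguish slower replication from defective gliding, invasion or egress. Counting parasites per vacuole at about 24 hours, alongside short motility, invasion and egress assays, would locate the defect.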